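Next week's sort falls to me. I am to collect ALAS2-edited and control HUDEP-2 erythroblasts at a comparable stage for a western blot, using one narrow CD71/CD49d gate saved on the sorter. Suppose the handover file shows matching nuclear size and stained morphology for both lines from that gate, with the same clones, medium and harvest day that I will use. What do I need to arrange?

My first question is whether the gate means the same thing in both lines. It need not when heme synthesis is impaired. ALAS2 R170 mutant HUDEP-2 cultures have lower CD71 and CD49d than wild type, as though they were further along, but show a smaller share of mature cells on slides. With only fluorescence to go on, I would have to count morphological stages too and report both before saying anything about maturity.

Here I have more than fluorescence. The file compares edited and control cells from this very gate, and their nuclei and morphology match. That evidence does not depend on either antibody, and it applies to the conditions I will be using. It is reasonable to use the gate for stage matching, so the job is an ordinary sort.

1. I will differentiate the two lines in parallel, keeping to the recorded medium and harvest day.
2. I will stain them with the same antibody mixture and prepare the usual viability and compensation controls.
3. After routine instrument setup, I will select live single cells and apply the saved gate to both samples. I will keep it narrow, since that is the population the file describes. If I need more material, I will start with more cells.
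4. I will check sort purity, collect equal cell numbers, and lyse the two fractions in the same way for the blot.
5. In the methods, I will say that the fractions were selected by CD71 and CD49d, and that nuclear size and morphology support the match. My conclusions will refer to those sorted fractions.

A later change of clone or iron supplement would be a reason to revisit the gate, but next week's experiment involves neither. I will reserve the sorter and use the gate as saved.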